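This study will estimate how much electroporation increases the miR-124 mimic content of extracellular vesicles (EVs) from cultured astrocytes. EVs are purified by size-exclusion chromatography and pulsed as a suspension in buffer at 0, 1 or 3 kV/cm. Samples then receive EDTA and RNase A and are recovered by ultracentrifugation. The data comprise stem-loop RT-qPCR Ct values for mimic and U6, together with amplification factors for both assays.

**Design considerations.** When EVs are electroporated on antibody-coated beads, mimic adsorbs to the beads and partly escapes digestion, obscuring loading. That situation calls for blocking with poly(A) RNA ahead of the cargo. Here the EVs are free in suspension and never meet capture beads, so the standard protocol applies. No carrier will be added, particularly as it can reduce measured loading in free EVs.

**Primary analysis.** Each pulsed sample will be paired with the zero-field sample from the same preparation, stored in the same way. For each assay, ΔCt will be the zero-field Ct minus the pulsed Ct. With E denoting amplification per cycle, we will calculate:

Enrichment = E_mimic^ΔCt_mimic / E_U6^ΔCt_U6

We will report enrichment at each field with its variation across preparations. A value near one will be read as little detectable loading.

**Confirmation.** Pulses can generate RNase-resistant aggregates, so we will compare nuclease alone with nuclease plus detergent. Signal that is lost only when membranes are dissolved will support encapsulation.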